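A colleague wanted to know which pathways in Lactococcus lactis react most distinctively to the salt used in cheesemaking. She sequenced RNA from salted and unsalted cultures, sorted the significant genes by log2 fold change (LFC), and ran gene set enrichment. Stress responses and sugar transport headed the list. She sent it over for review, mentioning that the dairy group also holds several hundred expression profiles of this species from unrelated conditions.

Those pathways may lead because they swing under almost any condition, burying tightly controlled ones. Measure this tendency, transcriptional plasticity (TP), from the group's profiles. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS; TP is the residual plus the average fitted value. Next, fit log10|LFC| against log10(TP) by LOESS, separately for significant increases and decreases. Rerun enrichment on sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. Validation is limited, so confirm new hits independently.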